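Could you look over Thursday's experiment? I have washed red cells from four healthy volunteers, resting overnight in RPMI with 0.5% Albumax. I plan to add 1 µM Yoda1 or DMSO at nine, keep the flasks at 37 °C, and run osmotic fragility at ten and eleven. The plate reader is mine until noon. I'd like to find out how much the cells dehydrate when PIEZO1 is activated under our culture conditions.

Move your main readings to 6 and 24 hours, and keep 0.5 and 3 hours as early samples. In your medium, this dose needs about 6 hours to dehydrate cells detectably, so both morning readings would probably match DMSO. The likely reason is that RPMI's 0.42 mM calcium limits potassium loss through the Gardos channel.

Use the morning for a positive control. Wash some of each volunteer's cells into 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4, and give them 1 µM Yoda1 or DMSO for 30 minutes, which is long enough in that buffer.

For every sample, fit a four-parameter sigmoid to find C50, the tonicity at half-maximal lysis. Subtract the same volunteer's DMSO value at that time. A negative difference indicates dehydration. If only the saline cells shift early, your drug works and you should keep going. If neither set shifts, check the stock and assay.

Confirm late shifts by weighing pellets wet and dry. The evidence for this timing is limited, so let Thursday's run bracket your own onset.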